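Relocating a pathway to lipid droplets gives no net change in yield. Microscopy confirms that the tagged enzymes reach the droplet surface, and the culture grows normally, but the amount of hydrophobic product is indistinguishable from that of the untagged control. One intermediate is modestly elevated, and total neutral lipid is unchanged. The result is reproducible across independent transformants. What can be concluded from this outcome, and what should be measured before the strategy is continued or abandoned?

You can conclude that these fusions reach the droplet but don't improve yield under these conditions. Enzyme location may not be what limits production, although a benefit could be masked by lower enzyme abundance or activity. The elevated intermediate is the best clue, but a larger pool doesn't by itself mean greater flux.

I'd check these possibilities in order:

- The step consuming that intermediate may be limiting. Measure intermediate and product at three or four time points, and add a copy of the consuming enzyme. If that enzyme remains in the ER or cytosol and the intermediate is hydrophobic, try anchoring it instead, since droplets may be sequestering its substrate.
- Tagging may have reduced enzyme abundance or activity. Compare tagged and untagged enzymes by immunoblot and lysate assay, and move the tag or lengthen the linker if they differ. Enzymes with soluble substrates should face the cytosol.
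- The fusions may be competing for droplet surface. Co-anchoring doesn't always cost yield, so check by anchoring each enzyme alone, starting with the one whose substrate is most hydrophobic, and comparing its abundance and the yield with your current strain.
- Precursor supply may cap both strains. Boost it in both and see whether their yields diverge.
- Storage may be limiting, or the product may already reach droplets unaided. Measure it in isolated droplets, other membranes and medium, then expand the droplet pool if product is concentrated there.

The extra enzyme copy and the blot are the quickest informative pair. Continue if a targeted strain pulls ahead once the bottleneck is relieved. If active, comparably expressed fusions still only match the control, singly as well as together, keep the simpler untagged strain.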